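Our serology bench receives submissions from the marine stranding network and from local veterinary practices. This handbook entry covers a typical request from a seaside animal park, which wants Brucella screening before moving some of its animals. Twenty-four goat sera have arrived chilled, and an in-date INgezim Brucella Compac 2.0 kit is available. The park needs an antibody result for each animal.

Use the manufacturer's dilution and cut-off for goats without modification.

1. Confirm the species on the submission form. Dolphin sera can read falsely positive in this kit at 1:5 or 1:10, so they are provisionally tested at 1:20 and checked against reference sera. This submission is from goats, one of the kit's intended species, and needs no such adjustment.
2. Dilute the samples as the insert directs for small ruminants. The cut-off was established under those conditions, and extra dilution could conceal a weak positive.
3. Include the supplied controls and check their acceptance limits, because a failed plate cannot support any interpretation.
4. Divide each sample's optical density by that of the negative control, subtract the ratio from one, and multiply by 100. This gives percent inhibition, which rises as serum antibodies block the kit's antibody.
5. Apply the insert's threshold and issue the results. Send any reactors through routine confirmation and official reporting, since a screening result alone does not prove current infection.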